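When is one cell really two? Single-cell sequencing treats each droplet's contents as an individual. Neighbours that remain attached after tissue digestion enter together, and this probably accounts for many "new" cell types bearing two lineages' markers. A method that detects packages will undercount whatever shares a package.

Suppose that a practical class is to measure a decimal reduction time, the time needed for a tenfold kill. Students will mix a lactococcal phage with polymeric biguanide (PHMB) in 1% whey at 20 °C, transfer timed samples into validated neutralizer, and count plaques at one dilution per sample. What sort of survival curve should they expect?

This assay also detects packages, so anything that changes their size moves the curve independently of survival.

| Sequencing | Plaque assay |
|---|---|
| A cell | An infectious phage |
| Attached neighbours | A clump |
| One profile | One plaque |
| A spurious cell type | Spurious killing |

The match has a limit. Paired cells can betray themselves through extra RNA, whereas a plaque doesn't disclose how many phages began it.

PHMB can clump intact phages, and titers may then fall and rise erratically. Students may therefore get a jagged curve that overstates kill, despite the validated neutralizer. Before fitting a slope, they should do the following.

- Sample at 0, 2, 10, 20 and 30 minutes, with a water control.
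- Plate consecutive tenfold dilutions, and check that counts fall tenfold each step.
- Check that no titer rebounds beyond the control's scatter.
- Report inactivation as not quantifiable if either check repeatedly fails. Otherwise, label the slope as loss of plaque-forming units, since stable clumps remain possible.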